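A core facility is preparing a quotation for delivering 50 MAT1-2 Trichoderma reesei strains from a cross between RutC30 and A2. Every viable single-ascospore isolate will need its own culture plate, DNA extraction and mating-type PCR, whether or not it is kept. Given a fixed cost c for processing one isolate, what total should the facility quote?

The cost follows from the number of isolates processed, so begin with how an isolate arises. Meiosis produces both mating types equally, but only spores that form, germinate and grow are counted. If the types are recovered at rates r₁ and r₂, the MAT1-2 fraction is p = r₂/(r₁ + r₂). This equals one half only when the rates match.

For RutC30 × A2, p is about 0.25, even with every germling picked. We need not know why, because only p enters the cost. It must describe unselected progeny, since those are what the facility pays to process. The higher MAT1-2 share among strong secretors does not apply.

Among N independent isolates, the MAT1-2 count is binomial, with mean Np and variance Np(1 − p). Setting the mean to 50 gives N = 200. A quotation of 100c, based on 1:1, would fund only about 25 deliverable strains.

For roughly 95% assurance at this frequency, require Np − 1.645√[Np(1 − p)] ≥ 50, which gives N ≈ 245. Quote 245c, plus the cost of the cross and controls.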